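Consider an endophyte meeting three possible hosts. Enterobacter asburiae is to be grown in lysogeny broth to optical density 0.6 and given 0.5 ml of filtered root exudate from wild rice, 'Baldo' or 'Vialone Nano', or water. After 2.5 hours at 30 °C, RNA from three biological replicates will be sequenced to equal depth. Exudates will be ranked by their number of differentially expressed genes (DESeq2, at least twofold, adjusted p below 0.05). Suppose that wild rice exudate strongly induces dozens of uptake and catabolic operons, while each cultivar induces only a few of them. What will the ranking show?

Bacterial operons usually contain several genes, so strong induction of dozens should yield roughly a hundred or more differentially expressed genes, against perhaps ten to twenty from a few operons.

The twofold cutoff omits small responses and could reorder exudates whose effects lie close to it. Here, however, the wild rice response is strong, and the cultivars induce only a subset of the same operons. With equal depth, equal replication and a common water reference, a reasonable change of threshold is unlikely to close that gap.

Exudates also differ from water, and potentially from each other, in nutrient content, so cultures could reach slightly different growth stages after 2.5 hours. Reversing the ranking would require a large additional response specific to a cultivar, which is unlikely from a small supplement to the same rich broth. Unless the exudates are matched for carbon, though, the ranking reflects their concentration as well as their composition.

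Wild rice should rank first by a clear margin, with 'Baldo' and 'Vialone Nano' well behind in an order that these facts do not determine. This would correctly show that the wild rice exudate, as prepared, provokes the broadest transcriptional response.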